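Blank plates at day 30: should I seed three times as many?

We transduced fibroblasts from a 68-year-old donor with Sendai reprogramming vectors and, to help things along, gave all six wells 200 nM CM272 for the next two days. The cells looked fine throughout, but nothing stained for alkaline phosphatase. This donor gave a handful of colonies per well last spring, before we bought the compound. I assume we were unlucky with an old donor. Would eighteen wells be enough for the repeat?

Repeat it without CM272, and choose the well count from last spring's yield. Eighteen treated wells could easily be as blank as six.

The compound can prevent Sendai reprogramming altogether. It puts fibroblasts into an interferon-type antiviral state, and your vector has to go on copying its RNA to deliver the factors. Most likely your cells suppressed the vector and carried on as fibroblasts. Easier chromatin binding is useless when no factors remain to bind.

That explanation is unconfirmed and the evidence is sparse, so consider a side experiment with three drug wells and three vehicle wells. Check OAS1, MX1 and MX2 after dosing, then vector RNA and viability across the first week. Raised antiviral transcripts and fading vector in healthy cells would fit. Don't rely on those wells for lines, or on an untested pretreatment and washout.

Your compound is still useful with other vectors, where it gives around threefold more colonies. Apply 200 nM for 48 hours after episomal transfection, or right before doxycycline with inducible lentivirus if you can accept integration.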